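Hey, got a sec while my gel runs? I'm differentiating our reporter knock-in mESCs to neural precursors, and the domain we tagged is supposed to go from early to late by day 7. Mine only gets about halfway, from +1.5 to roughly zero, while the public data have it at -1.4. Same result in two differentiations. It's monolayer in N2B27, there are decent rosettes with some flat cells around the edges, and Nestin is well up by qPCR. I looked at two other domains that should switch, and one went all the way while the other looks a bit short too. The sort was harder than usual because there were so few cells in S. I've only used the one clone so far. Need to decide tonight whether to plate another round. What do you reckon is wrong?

My bet is a mixed culture, so yes, plate tonight, with a few changes. Repli-seq only sees cells in S, and if your precursors are slowing down, a minority of cycling flat cells can pull the signal early. Nestin qPCR won't reveal that. The domain that switched fully may just switch sooner, or in both cell types.

- To test for a mixture, stain a spare well for Sox1 and Oct4 after a 30-minute EdU pulse. If many EdU-positive cells lack Sox1, pick the rosettes or enrich for precursors before profiling.
- If nearly all are Sox1-positive, the switch is probably running late. Collect days 7 and 9, and check whether the public data used a different protocol.
- The tagged allele could also be staying early, since a heterozygote would average near zero. The other short domain makes this less likely, but allele-specific qPCR on your existing fractions will tell you. If it is, try excising any marker driven by mouse PGK or CAG. These can advance timing in ESCs, which short human PGK cassettes rarely do, though precursors may differ.

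Plate the parent and a second clone alongside, at about 10,000 cells per cm² on gelatin, with spare wells for staining. Replate some onto laminin around day 5 with 10 to 20 ng/ml FGF2, and label while they're subconfluent, which should also help your sort. If the parent stalls halfway too, even after enrichment, move to the protocol behind the public data.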